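Milk agar is used to count Pseudomonas bacteria that help digest their population's protein supply. A clear halo mainly reveals one enzyme, however, and growth takes two. Some mutants produce perfect halos while borrowing the second enzyme from their neighbours.

Actin staining is used to follow the cones that separate a fruit fly's bundled sperm. Cones can travel normally yet leave sperm without individual membranes. Both assays witness part of a job and invite us to credit the whole.

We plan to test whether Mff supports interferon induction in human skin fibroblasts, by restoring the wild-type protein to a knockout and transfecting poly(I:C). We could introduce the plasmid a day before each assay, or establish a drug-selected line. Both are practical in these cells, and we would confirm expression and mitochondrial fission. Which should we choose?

The band and the divided mitochondria correspond to the halo and the cones. Neither shows that Mff can support MAVS, so an inactive add-back could be taken as proof that human Mff is irrelevant.

Prefer the one-day transfection. In mouse embryonic fibroblasts it rescues IFN-β where stable wild-type Mff can fail, probably through excessive phosphorylation at an AMPK site, serine 146. In human cells this is only a suspicion. Locate the equivalent site in your isoform, compare phosphorylated to total Mff with parental cells, and test IFN-β against empty vector, starting at eight hours. Any stable version should face the same tests, beside a non-phosphorylatable alanine mutant.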